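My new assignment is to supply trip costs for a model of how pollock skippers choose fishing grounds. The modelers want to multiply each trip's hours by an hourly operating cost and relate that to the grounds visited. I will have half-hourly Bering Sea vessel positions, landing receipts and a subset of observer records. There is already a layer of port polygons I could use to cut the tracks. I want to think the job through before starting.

Every cost rests on a duration, so the cuts are what I must get right. About one trip in eight in this fleet can have no in-port record at its start or finish. If the polygons miss a call, I will hand over one expensive voyage to two grounds in place of two ordinary trips, and its hours could be more than double the true figure. Reporting gaps are probably most to blame.

I will start by testing the existing layer against observer-timed calls, because landing dates are too coarse. It can stay if it finds nearly all calls and gets durations within an hour, allowing for dock travel. I will also compare reporting intervals at bad calls with the others. Errors in long silences need gap rules, whereas errors with punctual records need better zones or, for brief stops, denser positions.

If it fails, I will give each port and floating processor its own zone, with a radius of 10 nautical miles where boats only come to call and less near grounds or traffic.

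Most of my time then goes into inferring hidden calls from distance to port, speed and time between records, tuned for each port. A gap too short for a detour to any delivery site stays within its trip.

For missing end ports I will use receipts, checking their dates. If a 12-knot boat would need over 14 knots to get there, I will take the port nearest its last record before the gap.

Last comes travel to the dock. I will extrapolate linearly in small zones and add mean boundary-to-dock times from gap-free tracks, by port and direction, in large ones.

I can expect general fleet-wide agreement with observer durations, but I cannot quote an improvement over polygons, since that comparison hasn't been made. I will flag trips under about 12 hours, gaps over four hours, suspected quick stops and processor relocations, and calculate costs only from the checked trip table.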